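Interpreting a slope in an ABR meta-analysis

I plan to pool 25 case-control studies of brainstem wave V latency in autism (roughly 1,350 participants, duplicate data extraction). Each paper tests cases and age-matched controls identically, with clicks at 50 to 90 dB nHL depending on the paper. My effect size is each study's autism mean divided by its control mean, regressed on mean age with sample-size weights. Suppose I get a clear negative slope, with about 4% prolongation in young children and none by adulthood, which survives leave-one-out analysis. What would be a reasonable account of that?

A ratio of means was devised for positive quantities with a meaningful zero, and it relies on differences between laboratories acting roughly proportionally on both groups. Latency is positive and timed from the click, but some influences on it are additive, so cancellation is imperfect.

Click intensity is the obvious example. Wave V arrives roughly 1 ms later at 50 than at 90 dB nHL, which could masquerade as an age effect if intensity tracked cohort age. However, cases and controls share that shift. A fixed 0.22 ms delay is 4% of 5.5 ms and about 3.4% of 6.5 ms. That change of roughly 0.6 percentage points cannot turn 4% into zero. Intensity would have to affect the groups very differently and also align closely with age, which is unlikely.

Reading the ratio as neural timing also assumes comparable input from the ear. More middle-ear fluid among young autistic participants could add a delay of this size. Such studies usually exclude hearing abnormalities, making this an unlikely explanation across the set, and their eligibility criteria or wave I latencies offer an easy check.

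The reasonable account is that wave V is prolonged by roughly 0.2 ms in young autistic children, with the group difference diminishing to nothing detectable in adults. This is consistent with delayed auditory brainstem maturation followed by catch-up, and leave-one-out stability shows that no single study drives it. Because different cohorts supply each age, catch-up within individuals remains an inference, and the slope does not identify a mechanism such as myelination.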